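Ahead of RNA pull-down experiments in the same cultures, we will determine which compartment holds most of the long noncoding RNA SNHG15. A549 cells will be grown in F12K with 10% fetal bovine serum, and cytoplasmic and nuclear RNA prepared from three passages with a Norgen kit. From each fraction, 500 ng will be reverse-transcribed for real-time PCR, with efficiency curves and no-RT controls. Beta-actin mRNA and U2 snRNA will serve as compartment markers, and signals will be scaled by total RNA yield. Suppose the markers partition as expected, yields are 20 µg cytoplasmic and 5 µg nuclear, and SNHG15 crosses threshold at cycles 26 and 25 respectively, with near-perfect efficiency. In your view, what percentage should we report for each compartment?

This kind of fractionation was designed for cultured mammalian cells. It relies on the plasma membrane lysing readily while the nuclei stay intact and pellet cleanly, and A549 cells fit that description. Nuclear leakage or unlysed cells could distort the split, but your markers argue against either being substantial. For a true even split to appear as two-thirds cytoplasmic, a third of the nuclear SNHG15 would have to escape, which is unlikely with U2 staying where expected.

The calculation also relies on the target being recovered and copied similarly from both fractions, as an ordinary mRNA would be. Some long noncoding RNAs resist extraction because they sit in dense nuclear bodies or bind chromatin tightly. Here, nuclear SNHG15 would have to be detected at only half the cytoplasmic efficiency to erase the majority. It is a short, spliced transcript, and nothing you describe suggests a selective loss that large.

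What does need accounting for is that 500 ng represents different shares of the two preparations: one-fortieth of the cytoplasmic RNA and one-tenth of the nuclear RNA. Crossing threshold one cycle earlier means that nuclear RNA contains twice as much SNHG15 per microgram. Scaling by yield, as you plan, gives 20 × 1 = 20 relative units in the cytoplasm and 5 × 2 = 10 in the nucleus.

You should report about 67% cytoplasmic and 33% nuclear for the SNHG15 species your primers detect. The cytoplasm holds most of it, even though it is twofold more concentrated within nuclear RNA. A cytoplasmic lysate would therefore sample the larger pool for your pull-downs, while leaving out about a third of the transcript.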